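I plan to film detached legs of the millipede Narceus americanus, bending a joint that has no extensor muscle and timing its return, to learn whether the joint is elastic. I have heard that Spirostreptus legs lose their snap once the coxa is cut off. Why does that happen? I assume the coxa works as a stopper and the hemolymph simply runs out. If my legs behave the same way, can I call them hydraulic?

Your explanation is the likely one, but it has not been proved. In Spirostreptus spec. 1 “Tanzania”, a freshly detached leg straightens in a fraction of a second. Without the coxa it takes several seconds, and isolated joints do not extend. The narrow coxa probably retains hemolymph, so that bending builds the pressure that straightens the leg. But cutting could instead injure elastic muscles or a tendon running through several segments, so slowing alone would not make your legs hydraulic.

For Narceus, I would include isolated joints from the start, whatever its coxa looks like.

1. Kill the animals with ethyl acetate and keep them in 1× PBS. Film similar bends at every stage, and make only a few, because repetition itself seems to slow detached Spirostreptus legs.
2. Test a leg on the body, then detached with its coxa intact. This tells you whether extension needs the trunk.
3. Cut off the coxa and test again.
4. Cut through the middle of the segment on each side of your joint, leave both ends open, and bend it. This is the test that matters most. The piece cannot hold pressure, so a quick return demonstrates elasticity, although fluid could still help in the whole leg.
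5. If it springs back, cut the membrane from the ventral side until only the dorsal hinge remains, and retest. Loss of recoil shows that the spring depends on the membrane.

If opening the leg slows it, test your stopper idea on fresh detached legs. Make a small vent in one, clear of joints and muscle attachments, and compare it with an unvented leg bent equally often. If the vent slows it, the first thing to try is refilling and sealing the leg without inflating it. If speed comes back, attribute the recoil to trapped fluid. Otherwise, report the slowing with its cause unresolved.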